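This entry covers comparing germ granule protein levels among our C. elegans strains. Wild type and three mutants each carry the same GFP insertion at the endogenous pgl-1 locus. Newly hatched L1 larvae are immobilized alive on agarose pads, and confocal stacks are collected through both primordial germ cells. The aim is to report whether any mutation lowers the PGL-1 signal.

Use one preparation schedule for all four strains and compare their fluorescence directly.

1. Mount every strain in the same way. Separate timing matters when L1s are opened with pronase for antibody staining, because strains digest at different rates and each tube must be stopped when fragments and single cells increase. Here the fluorophore is made inside living cells, so no staining reagent has to cross the cuticle.
2. Match the time since hatching, the temperature and the time on the pad, because age and stress can alter germ granules.
3. Hold laser power, gain and slice spacing constant, and avoid saturation, so that intensities share a scale.
4. Include wild type in each session, since microscope performance can drift between days.
5. Subtract background and average the two germ cells in each larva, because cells from one animal are not independent observations.
6. Compare strains across independently grown batches. A reproducible decrease can be reported as reduced PGL-1::GFP signal, with no permeability control needed.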